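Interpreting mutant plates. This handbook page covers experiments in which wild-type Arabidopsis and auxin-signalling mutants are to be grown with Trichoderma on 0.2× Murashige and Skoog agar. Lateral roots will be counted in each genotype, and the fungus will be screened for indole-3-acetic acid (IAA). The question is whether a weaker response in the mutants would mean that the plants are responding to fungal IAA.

1. Read a weakened response as implicating plant auxin signalling, since mutants cannot identify the trigger.
2. Screen the liquid plate medium beside potato dextrose broth, with and without tryptophan. Some Trichoderma strains branch roots although their IAA is detectable only in the supplemented rich broth.
3. Check chromatographic position, colour, tryptophan dependence and extract activity, because a matching spot may not be auxin.
4. Validate negatives by recovering spiked IAA, as extraction can fail.
5. Liquid results cannot settle what agar contains, so send co-cultures for mass spectrometry before crediting or dismissing fungal IAA.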